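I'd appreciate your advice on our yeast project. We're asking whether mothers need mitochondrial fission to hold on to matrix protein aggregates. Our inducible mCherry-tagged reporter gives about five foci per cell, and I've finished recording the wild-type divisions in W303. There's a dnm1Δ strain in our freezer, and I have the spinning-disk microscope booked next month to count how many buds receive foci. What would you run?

The usual comparison, dnm1Δ against wild type, is misleading because unopposed fusion makes nets that gather aggregates. That can conceal or even reverse a retention defect, and correcting for mitochondrial volume won't fix it.

Delete FZO1 in your freezer strain, confirm that it is tubular, and make that your main comparison with wild type. Expect slower clustering and more buds with foci. Add dnm1Δ mgm1Δ, thought to have a discontinuous matrix, to probe leftover clustering. Keep dnm1Δ only as a shape control. Both doubles also lack fusion, so frame your conclusion around remodeling.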